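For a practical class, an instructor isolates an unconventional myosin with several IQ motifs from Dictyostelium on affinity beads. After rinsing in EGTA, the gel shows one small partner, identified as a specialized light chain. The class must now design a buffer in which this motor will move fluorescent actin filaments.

Does one band mean one kind of partner?

No. Rinsing preserves the tightest binder. Calmodulin may wash away completely in EGTA despite occupying most sites during calcium-free movement.

How can the class find out for this myosin?

They should compare isolations in 1 mM calcium and 1 mM EGTA, including IQ-free controls. Regardless of recovery, they should measure gliding in EGTA while titrating calmodulin (0–10 µM), the specialized chain, and both.

Why not simply add plenty of each?

Surplus tight binder can slow movement, probably by taking calmodulin's places. If that happens, only calmodulin belongs in the buffer.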